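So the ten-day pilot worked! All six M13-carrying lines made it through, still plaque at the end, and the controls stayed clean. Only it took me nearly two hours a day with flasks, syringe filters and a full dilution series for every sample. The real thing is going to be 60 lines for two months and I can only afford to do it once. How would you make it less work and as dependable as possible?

That's a good pilot, but over two months unselected M13 can vanish from most lines, even with F under selection, probably because it is imperfectly inherited. To sustain new infections, add about 1% uninfected ancestor at every transfer: grow an overnight from frozen stock, dilute it 1:100, and add the same volume as you transfer, assuming similar densities. This adds gene flow and horizontal transmission, so supplement the controls too. If you are testing vertical transmission, omit it, expect losses and add lines.

To save work, I would move to deep-well plates, drop the filters and replace routine titrations with a weekly spot test. Ordinary days should then take about 30 minutes.

- Grow 0.5 to 1 ml per well in 2 ml, 96-well blocks with breathable seals and good shaking. Transfer at your pilot dilution with a multichannel pipette and filter tips.
- Spread the lines over three blocks in a checkerboard, with medium blanks and uninfected sentinels among them. Cross-contamination is your other main risk, so spin blocks briefly before unsealing. Keep essential phage-free lines in their own block and handle it first.
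- Check every line weekly, since 1% may not suffice in your conditions and good growth doesn't show infection. Pellet a sample and spot 3 to 5 µl of supernatant on a fresh F-positive lawn, both neat and at a few hundredfold dilutions. If carried-over cells obscure the spots, use a resistant indicator on antibiotic agar. Save full titers for the start, middle and end.
- Freeze every line weekly in 15% glycerol at minus 80 °C, and refrigerate yesterday's blocks until today's have grown. An accident then costs a day, or a week at worst.
- Set aside one lot of medium for the whole run, prefill blocks weekly, and grow the indicator from frozen stock at 37 °C so that it reliably makes pili.

Decide your rules beforehand. If a line stops plaquing, retest it and run a phage PCR before calling it cured, since evolved phage can make very faint plaques. A confirmed loss is a result to record. If a sentinel is confirmed positive, restart that block from its last clean freeze.

Before committing, rehearse for a week in the exact new format, including one revival from frozen, because aeration and splashing differ from flasks. Have a colleague do one transfer from your checklist so that you have cover. If the sentinels won't stay clean, use capped tubes with 2 to 3 ml and keep the other shortcuts.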